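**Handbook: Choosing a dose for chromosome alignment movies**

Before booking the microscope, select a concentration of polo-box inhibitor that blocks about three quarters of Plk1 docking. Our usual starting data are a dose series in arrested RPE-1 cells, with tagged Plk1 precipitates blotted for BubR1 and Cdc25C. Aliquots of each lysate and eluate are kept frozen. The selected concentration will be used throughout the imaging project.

A BubR1 curve can make you underdose. Cdk1-primed partners, probably including Cdc25C, also disappear indirectly, even with nocodazole and okadaic acid. Weakened Plk1-to-Cdk1 feedback is the suspected cause. If this halves recovery, a 50% block looks like 75%.

1. **Reprobe for slow-migrating, phosphorylated PBIP1/CENP-U.** Its docking site is made by Plk1 itself.
2. **Compute F at every dose.** Subtract background, divide by precipitated bait to correct for capture, and divide by the equivalent vehicle value.
3. **Inspect both PBIP1 forms in the lysates.** A fading shifted form signals lost priming and calls for briefer or weaker treatment.
4. **Repeat the series with compound-resistant Plk1.** First verify its resistance and phosphopeptide binding in vitro, so that losses from it can be read as indirect or off-target.
5. **Select a dose giving wild-type F near 0.25.** Require resistant F near 1 and preserved input phosphorylation, since both support direct blockade.

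Evidence is limited and labs disagree, so test whether BubR1 leaves the resistant bait in our cells.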